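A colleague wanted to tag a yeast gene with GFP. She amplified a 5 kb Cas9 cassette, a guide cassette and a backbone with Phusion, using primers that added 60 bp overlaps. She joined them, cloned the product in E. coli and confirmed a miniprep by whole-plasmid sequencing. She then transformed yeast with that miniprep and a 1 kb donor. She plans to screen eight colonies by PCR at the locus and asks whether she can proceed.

Yes, she can. Long amplicons deserve an extra check when yeast must assemble them, because a band of the right size can hide missing terminal overlaps, allowing colonies to grow without Cas9. Her cells, however, received a finished circular plasmid whose junctions had already been sequenced. The ends of the earlier PCR products no longer matter, so there is no reason to retest them or change polymerase. She should screen the eight colonies as planned, include the parent strain as a control, and sequence the tagged locus in the clone she keeps.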